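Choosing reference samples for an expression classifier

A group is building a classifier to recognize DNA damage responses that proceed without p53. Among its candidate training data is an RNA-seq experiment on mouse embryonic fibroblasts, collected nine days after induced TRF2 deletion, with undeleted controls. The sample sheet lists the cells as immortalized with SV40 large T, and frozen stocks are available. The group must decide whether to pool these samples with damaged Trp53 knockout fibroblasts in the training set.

The telling detail is that these cells have inhibited p53 and have endured days of damage signaling from many chromosome ends. Large T leaves the p53 gene in place, and restraint sufficient for immortalization need not hold under such pressure. Expect p53 targets to rise and proliferation to stop. Pooling the samples with knockouts could teach the classifier that an active p53 program signifies its absence.

Assign the label as follows.

1. Confirm from the line's records, or by genotyping, that Trp53 has not also been lost.
2. Write down the prediction. Cdkn1a and the p53 target set should be clearly up, with Mdm2 up by a less certain amount.
3. Verify that TRF2 and its partner RAP1 decline after induction. Plate a colony assay, because cells that escape deletion can overgrow the culture and make a responsive line look unresponsive.
4. Rank all genes by the signed statistic for deleted versus undeleted cells, and test the Hallmark p53 set and a senescence set. This step matters most. Look for agreement among Cdkn1a, Mdm2 and Gdf15, since Cdkn1a can rise independently of p53.
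5. Measure the size of the induction by quantitative PCR against undeleted controls.
6. If the targets rise together, exclude the samples from the p53-free class. Do not attribute any missing downstream response to a silent pathway, and confirm such negatives in nonimmortalized cells where possible. If the targets stay flat despite good deletion, label the samples as showing no detectable response, while recording that the gene is present.

The evidence behind this prediction is narrow and supports a direction only. Large T may still dampen the response, and proving p53 dependence would require removing p53 from the same line. Datasets involving brief or mild damage, human cells or other viral oncoproteins each need their own assessment.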